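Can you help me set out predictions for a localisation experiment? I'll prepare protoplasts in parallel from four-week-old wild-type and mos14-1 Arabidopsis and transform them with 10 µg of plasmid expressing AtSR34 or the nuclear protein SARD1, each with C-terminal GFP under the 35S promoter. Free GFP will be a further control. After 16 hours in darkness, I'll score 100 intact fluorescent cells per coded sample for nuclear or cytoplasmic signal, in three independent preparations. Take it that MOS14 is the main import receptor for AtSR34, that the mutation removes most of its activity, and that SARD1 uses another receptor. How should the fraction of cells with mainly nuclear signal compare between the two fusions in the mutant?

In the mutant, the fraction of cells with mainly nuclear signal should be much lower for AtSR34-GFP than for SARD1-GFP. SARD1 should be nuclear in the great majority of cells of both genotypes. AtSR34 should be similarly nuclear in wild type, but probably mainly nuclear in only a minority of mutant cells, with the rest showing clear cytoplasmic signal.

This follows because AtSR34 has lost most of its main import route, while SARD1's receptor is intact. At roughly 60 kDa, the AtSR34 fusion diffuses through nuclear pores slowly, so newly made protein should build up in the cytoplasm during 16 hours of strong expression. Residual MOS14 activity will still bring some in, so the nuclei needn't be empty, and the exact percentage will depend on that activity and your scoring threshold. Free GFP is small enough to equilibrate and should appear in both compartments in both genotypes.

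One might wonder whether the stress of wall removal and transfection could itself redistribute an SR protein. To explain this result, though, it would have to send AtSR34 into the cytoplasm only in the mutant. Your wild-type cells undergo the same treatment in parallel, and stress typically rearranges SR proteins among compartments within the nucleus, which you would still score as nuclear. It therefore doesn't change the prediction.

Across your three preparations, expect high nuclear fractions for three of the four fusion and genotype combinations, with a marked drop only for AtSR34-GFP in mos14-1.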